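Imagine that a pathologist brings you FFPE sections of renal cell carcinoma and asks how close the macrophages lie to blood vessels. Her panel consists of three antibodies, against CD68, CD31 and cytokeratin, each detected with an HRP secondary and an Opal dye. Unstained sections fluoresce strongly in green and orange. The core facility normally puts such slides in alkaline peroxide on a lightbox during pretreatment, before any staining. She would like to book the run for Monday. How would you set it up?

Some of you will want to move that bleach, and you would be right if this were RNAscope. There, alkaline peroxide before hybridization harms the staining, probably by breaking down the target RNA. We therefore wait until the probes and all three amplifiers are in place, and bleach just ahead of the first HRP reagent and dye.

Now ask what she is detecting. All three targets are proteins, recognized by antibodies. Nothing in her measurement depends on intact RNA, and there is no amplification tree to wait for. The facility's usual order is appropriate, and it gets the bleaching done before any dye is on the slide.

Here is Monday's run. First, dewax and rehydrate the sections, and rinse them in PBS. Second, lay them flat in a clear dish of fresh bleach, for example 4.5% hydrogen peroxide with 24 mM sodium hydroxide in PBS, and illuminate them with white light for 30 minutes. Third, wash them thoroughly. Fourth, carry out antigen retrieval and the routine peroxidase and protein blocks. Fifth, apply the first primary antibody, its HRP secondary and its Opal, washing between reagents. Sixth, strip off the antibodies with heat, which leaves the covalently deposited dye behind. Seventh, block again and repeat the cycle for each remaining marker. Finally, counterstain with DAPI, mount and scan.

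Include the controls you would use for any antibody panel. A known positive tissue shows that each epitope stains after your pretreatment. A slide without primary antibodies reveals nonspecific detection, and a bleached slide without dyes shows how much autofluorescence remains.

With those in order, she can segment the cells and measure the distance from each macrophage to its nearest vessel. Book the run as the facility normally does it.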